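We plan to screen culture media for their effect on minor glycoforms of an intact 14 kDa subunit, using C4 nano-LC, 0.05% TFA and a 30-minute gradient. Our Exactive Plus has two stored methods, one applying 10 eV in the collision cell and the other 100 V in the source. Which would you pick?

Best answer: You are comparing numbers that belong to different parts of an instrument. Such settings needn't share a scale, so the larger may do less to shake off whatever clings to an ion. Here the clinging species is TFA, which moves signal into satellites spaced by 114 Da. Leave it attached, and a medium could seem to lack glycoforms that have merely dropped below threshold.

Pick the collision cell. On this instrument, in-source CID at 100 V can leave adducts unchanged at about 30%, while All Ion Fragmentation at 10 eV leaves about 3%, probably because the gas-filled cell transfers energy better. The evidence is thin, so confirm it with on/off runs, watching for sialic acid loss. Halving the TFA or blending in difluoroacetic acid won't clear the adducts. If you can spare resolution, replace it entirely with 0.05% difluoroacetic acid and keep the cell on.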